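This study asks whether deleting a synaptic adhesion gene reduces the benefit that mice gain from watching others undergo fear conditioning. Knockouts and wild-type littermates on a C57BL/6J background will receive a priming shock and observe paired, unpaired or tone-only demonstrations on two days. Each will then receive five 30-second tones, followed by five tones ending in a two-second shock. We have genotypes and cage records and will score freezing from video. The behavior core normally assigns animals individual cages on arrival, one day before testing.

**Housing requirement.** We will replace the core's intake routine with transfer of intact groups of about four, established at least two weeks earlier. Observers will rejoin these groups between sessions and wait alone for only about 15 minutes before conditioning. Isolation beginning a day before observation weakens subsequent acquisition on this background. Isolating both genotypes equally would not solve the problem, because a reduced wild-type response could conceal a knockout deficit.

**Outcome.** Percent freezing will equal 100 times immobile seconds divided by 30 for tones alone, or by the 28 preshock seconds for pairings. Trials 7–10 will form the primary outcome, with trials 1–6 reported separately as socially acquired fear.

**Model.** We will test the interaction of genotype and demonstration type, with cage as a random effect. The unpaired condition will assess nonassociative freezing.

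**Deviations and limits.** Before unblinding, we will flag any mouse housed alone before or between sessions, and report results with and without it. Support for the housing effect is narrow, so a pilot will verify the boost in our grouped wild types.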